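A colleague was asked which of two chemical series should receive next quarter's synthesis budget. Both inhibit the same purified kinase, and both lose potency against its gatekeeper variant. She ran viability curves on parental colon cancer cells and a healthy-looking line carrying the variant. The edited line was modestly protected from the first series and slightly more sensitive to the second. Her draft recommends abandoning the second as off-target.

The budget recommendation is premature, because the extra sensitivity has another explanation. An edited line can look healthy with half its kinase activity if a backup takes up the load. A series that hits both enzymes may then show reversed resistance, even if it works through the intended target in parental cells.

Before cutting anything, she should compare the two enzymes on a separate substrate, without inhibitor and at equal enzyme amounts. She should also test both series against paralogs and coexpressed pathway kinases, starting with those that have small gatekeepers.

Then she should repeat the curves in independent clones, adding a selective backup inhibitor, an unrelated drug, and a target inhibitor that spares the backup and is resisted by the variant. The first series might fill that last role.

If EC50(edited)/EC50(parental) falls convincingly below one only for the second series and the backup inhibitor, compensation is plausible. That explanation has little direct evidence behind it, so she should see whether restoring full activity removes the sensitivity. Even then, the series would be unresolved rather than validated, and ranking it would call for a more active resistant allele.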